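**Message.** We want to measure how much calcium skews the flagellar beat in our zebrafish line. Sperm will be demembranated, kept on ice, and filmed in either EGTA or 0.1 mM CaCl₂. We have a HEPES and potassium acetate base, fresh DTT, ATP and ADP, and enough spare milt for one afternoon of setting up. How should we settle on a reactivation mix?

**Reply.** You'll be choosing a single formula for two states that may want different things. Whichever state you tune it on gets a head start, and the other may seem defective. Neuroscientists face this when comparing real and simulated navigation cells: analysing only peak activity flatters the recordings, whereas random sampling flatters simple simulations.

If you spend your afternoon perfecting a lively EGTA control, you'll tend to push ATP upward. Your calcium samples may then lie still, apparently arrested by calcium alone.

Zebrafish have a trade-off whose cause hasn't been worked out: higher ATP gives faster flagella but fewer active ones. It is steepest in calcium, and at your pCa 4, 150–200 µM can abolish beating.

Prepare eight mixes, crossing your two conditions with 50, 100, 150 and 200 µM ATP. Put 50 µM ADP in each to limit frequency variation. Start with the lowest, and let the proportion beating steadily in calcium decide the concentration for the whole experiment.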